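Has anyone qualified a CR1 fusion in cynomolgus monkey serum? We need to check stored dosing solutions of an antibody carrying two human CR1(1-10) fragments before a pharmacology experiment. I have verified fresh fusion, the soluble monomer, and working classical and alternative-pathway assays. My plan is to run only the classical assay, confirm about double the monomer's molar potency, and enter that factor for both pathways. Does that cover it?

No, you need both assays. In human serum, such fusions can exceed monomer potency about 6- to 12-fold in the alternative pathway, probably by binding two clustered C3b molecules, while classical potency is roughly additive. A classical pass can therefore conceal lost bivalency. The human figures may not transfer to monkey serum, so measure your own. Using the verified fusion, divide monomer IC50 by fusion IC50 for each pathway, with molar units and matched plates and serum. Repeat independently, then judge stored solutions against those two separate baselines.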